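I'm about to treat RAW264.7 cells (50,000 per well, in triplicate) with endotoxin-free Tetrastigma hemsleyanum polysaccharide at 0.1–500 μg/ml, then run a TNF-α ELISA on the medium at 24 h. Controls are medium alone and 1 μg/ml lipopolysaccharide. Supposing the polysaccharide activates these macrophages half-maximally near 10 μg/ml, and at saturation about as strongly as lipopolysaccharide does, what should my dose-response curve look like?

A RAW264.7 cell meeting an activating polysaccharide begins signalling within minutes and secretes TNF-α within an hour or two. Output is strongest over the next several hours, then slows as feedback inhibitors accumulate. By 24 hours the cell may be partly tolerant, but the ELISA measures what has collected in the medium. TNF-α persists well enough there for the early response to remain readable, and the LPS wells follow a similar history.

The cell could also run short of nutrients or be harmed by the highest dose. However, 50,000 cells doubling once or twice in a typical 100–200 μl is an ordinary overnight load. Even 500 μg/ml is only 0.05% polysaccharide, with negligible osmotic effect. Substantial early cell death would be needed to bend the curve downward, and nothing given suggests it.

Once secreted, the TNF-α meets an assay with a limited range. Strongly stimulated cells can yield roughly tens of ng/ml, whereas many kits top out near 1–2 ng/ml. Undiluted medium could therefore produce an early false plateau, but routine dilution, such as 1:10 and 1:100, takes care of this.

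The expected result is a rising sigmoid against log concentration, starting near the medium control, passing its midpoint near 10 μg/ml and levelling off around the LPS value. Assuming a Hill slope of one, the baseline-subtracted response should be roughly 1% of the LPS response at 0.1 μg/ml, 9% at 1 μg/ml, 50% at 10 μg/ml, 91% at 100 μg/ml and 98% at 500 μg/ml. A steeper slope would sharpen the transition without moving the midpoint. The chosen range covers both ends of the curve, with the lowest dose probably indistinguishable from medium and the top doses close to each other.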